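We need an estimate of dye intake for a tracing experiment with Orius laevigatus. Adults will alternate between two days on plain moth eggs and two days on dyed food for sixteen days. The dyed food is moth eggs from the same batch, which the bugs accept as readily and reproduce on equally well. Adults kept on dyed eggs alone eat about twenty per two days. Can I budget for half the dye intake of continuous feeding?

Yes, half is the right planning figure. A feeding schedule overstates intake when a rich food alternates with a much poorer one, because well-fed bugs can largely wait for the better food to return. Your two foods are the same eggs, equally accepted and equally nourishing. The bugs that supplied your baseline were therefore as well fed as the experimental bugs will be, and no extra discount is needed.

Multiply the usual consumption by the number of dyed-food periods. Four periods at twenty eggs give about eighty dyed eggs per adult, compared with 160 under continuous feeding. Multiply eighty by the dye ingested per egg to estimate total intake. The amount still in a bug at sampling will also depend on how quickly it excretes the dye.

Offer a surplus at every change and prepare enough dyed eggs to cover everything offered. Start half the adults on each food, and record which food each had last. Count emptied eggs as usual, using dishes without bugs to allow for eggs that collapse by themselves.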